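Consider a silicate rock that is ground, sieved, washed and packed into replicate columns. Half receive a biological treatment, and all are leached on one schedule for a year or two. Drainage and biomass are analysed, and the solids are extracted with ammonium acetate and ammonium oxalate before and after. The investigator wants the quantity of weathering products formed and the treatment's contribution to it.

The reference sample was freshly ground, whereas the final samples have been leached for months. Their primary minerals therefore need not dissolve equally in the reagents.

Define each pool as Y = (extract molarity − blank molarity) × extract volume × column dry mass / subsample dry mass. Let B be the rock's own contribution and S the new secondary material recovered. Initially Y₀ = B₀, and finally Y₁ = B₁ + S, so

Y₁ − Y₀ = S − (B₀ − B₁).

This equals S only if B stays constant. Yet B can fall by more than S, particularly in basalt, making the difference negative. Loss of fines and damaged surfaces is the likely but untested cause, and an early drainage pulse would fit it. Hence report Y₀ and Y₁ as operational pools. Since B₁ cannot be negative, Y₁ is an upper bound on S.

For treated (T) and control (C) columns leached equally long, B₀ drops out:

Y(T) − Y(C) = [S(T) − S(C)] + [B(T) − B(C)].

Background loss common to both cancels, so use this contrast as the relative treatment effect. Establishing S itself requires independent evidence from grain surfaces and element ratios.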